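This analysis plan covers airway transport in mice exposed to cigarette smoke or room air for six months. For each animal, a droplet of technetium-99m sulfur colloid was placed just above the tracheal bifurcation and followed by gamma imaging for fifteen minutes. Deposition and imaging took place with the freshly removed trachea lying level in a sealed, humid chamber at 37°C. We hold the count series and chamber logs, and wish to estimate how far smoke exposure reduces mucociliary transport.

A hasty report might dismiss a modest deficit as an underestimate caused by airflow, and so overstate the injury. That concern belongs to breathing mice, in which expiration can preserve most large-airway clearance even when cilia are motionless. No constant correction removes it, and the remedy is to deliver tracer and image directly after euthanasia at body temperature. Evidence for that masking differs among laboratories, so any later whole-animal work should check it with live and euthanized groups.

These tracheas were already isolated in a sealed chamber when they received tracer. With no airflow to move it, we will compare slopes in the standard way.

1. An analyst unaware of exposure will review the logs and apply preset exclusions for cooling, delayed imaging or tissue damage.
2. The analyst will draw a region of the same size around each deposit and correct its counts for camera background and radioactive decay.
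3. Each frame will be converted to percent cleared, equal to 100 × (1 − current counts/starting counts).
4. We will identify the early linear phase from the room-air curves, expecting about five minutes, and fit that window in every specimen.
5. Each mouse will contribute one slope. We will plot all slopes and compare the groups with Welch's t-test.
6. The effect will be expressed as 100 × mean smoke slope/mean room-air slope, with a 95% bootstrap interval. The deficit is 100 minus this value.

Room-air specimens must show clear movement toward the laryngeal end for a session to count as valid. A small deficit will be reported as small. Because smoke can alter mucus as well as cilia, our conclusion will concern tracheal mucociliary transport as a whole, without assigning the change to ciliary beating alone.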